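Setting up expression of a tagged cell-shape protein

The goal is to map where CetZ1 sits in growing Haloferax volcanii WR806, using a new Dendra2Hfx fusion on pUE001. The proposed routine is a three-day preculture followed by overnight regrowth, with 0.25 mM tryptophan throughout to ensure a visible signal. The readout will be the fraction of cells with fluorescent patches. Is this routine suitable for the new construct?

Test for foci that persist through regrowth before adopting continuous induction. Grow the same pUE001 strain for three days with 0 or 0.25 mM tryptophan, providing 0.45 mM uracil and 0.16 mM thymidine. Dilute each into matching medium and image at 0, 12 and 18 hours. Keep settings fixed and unsaturated, use supplemented plasmid-free cells for background, and measure spot intensity, size and number as well as frequency.

The reason comes from FtsZ1:Dendra2Hfx in WR806 grown in HV-Cab at 42°C. There, stationary cells show foci about equally often with uninduced pUE001 and induced pTA962. However, the former's small spots are about tenfold dimmer and clear within 12 hours of regrowth, while the latter's bright foci often stay. CetZ1 may behave differently, so let its own images decide.

If both cultures keep their foci, verify the localization by an independent method. If only the induced one does, try tryptophan-free precultures with weaker or shorter induction, then recheck. If neither does, confirm that induced cells are clearly brighter, because failed expression also looks clean. Once that is confirmed, use continuous 0.25 mM.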